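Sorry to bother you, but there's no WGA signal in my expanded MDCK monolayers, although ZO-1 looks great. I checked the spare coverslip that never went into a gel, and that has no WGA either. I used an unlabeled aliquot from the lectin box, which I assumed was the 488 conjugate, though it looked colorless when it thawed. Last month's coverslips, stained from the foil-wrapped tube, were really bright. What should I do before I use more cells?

The aliquot is almost certainly the problem. WGA-488 stock is visibly yellow-green at the usual 1 mg/mL, so yours was probably unconjugated, very dilute or a different lectin. The blank spare coverslip shows that the signal was missing before gelation, and the good ZO-1 suggests your expansion is fine.

Set that aliquot aside and stain the spare coverslip from the foil-wrapped tube, using last month's conditions or about 5 µg/mL in PBS for 10 to 20 minutes. Wash and image it with last month's settings. Bright staining settles it without using any new cells. Expect some Golgi signal if it has already been permeabilized.

If it's weak, the first lectin may be occupying the binding sites, so don't blame the good tube yet. Compare a drop of each stock at the same dilution under the 488 laser. If neither glows, check the microscope settings with one of last month's coverslips, and order fresh conjugate if that still looks bright.

Your existing gels are still good for ZO-1. You could try restaining an offcut overnight in PBS, although proteinase K digestion may have left little for WGA to bind. For the next batch, stain before permeabilizing for the cleanest surface outline, and look at a coverslip before you gel it.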